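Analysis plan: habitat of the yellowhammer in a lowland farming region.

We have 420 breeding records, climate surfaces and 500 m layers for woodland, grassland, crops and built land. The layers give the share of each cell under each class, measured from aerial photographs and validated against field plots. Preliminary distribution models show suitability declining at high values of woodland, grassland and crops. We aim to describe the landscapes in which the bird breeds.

Cover fractions like these arise by outlining patches on photographs and dividing each class's area by the area of the cell. A woodland value of 40 therefore means that about 40% is wooded.

Declines across contrasting classes would need further investigation if the values came from merging several classified maps. In those products, disagreement lowers the leading score and can imitate a preference for mixtures. Our fractions were measured directly and checked in the field, so a cell without a dominant class really is mixed. We will interpret the layers as cover, with no screening for map agreement.

We will fit the model with background points matched to recording effort, omit one class because the fractions sum to a constant, and evaluate it by spatial block cross-validation. Response curves will be reported in percentage cover, with uncertainty intervals. If the preliminary pattern holds, we will conclude that yellowhammers are associated with mixed landscapes at this scale. Boundary length from the photographs will let us test for an association with edges specifically.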